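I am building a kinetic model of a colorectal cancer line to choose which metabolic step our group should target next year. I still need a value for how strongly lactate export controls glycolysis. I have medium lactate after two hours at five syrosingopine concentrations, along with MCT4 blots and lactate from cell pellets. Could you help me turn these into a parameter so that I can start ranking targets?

Lactate output depends on both permeability and driving force, and cells can raise the second when you reduce the first. In your model, write J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out). Your early samples may precede that adjustment, and neither dose nor blots supply the permeability P. Fitting them could rank export far too highly.

Don't build in full recovery either, because laboratories disagree. Pancreatic cancer lines can compensate, output may remain depressed in osteosarcoma and breast lines, and mouse T-cell glycolysis is inhibited by lactate itself. Your line needs its own measurements.

First, calibrate a ratiometric dye and read intracellular pH (pHi) at every concentration. Prefer those that preserve it. Acidification from drug or medium can produce low flux alongside high pellet lactate, imitating a transport bottleneck.

Second, determine P before and after long exposure, since isoforms can change. With drug present throughout, give dye-loaded cells 30 mM lactate for five minutes and withdraw it quickly. Calculate P = β × initial dpHi/dt ÷ ([H⁺]in[lactate]in). Here β is intrinsic buffering capacity from stepwise ammonium removal, and loaded lactate is 30 mM × 10^(pHi − bath pH). Sluggish exchange makes P too small.

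Third, collect a 16-hour time course in strongly buffered medium, with equal density, volume, buffering and initial pH. Log medium pH, and use early points to identify and exclude the lag.

Fourth, test tolerance to added L-lactate. Check build-up indirectly by lactylation, using lactate-fed and galactose-fed controls.

Finally, plot sustained flux against P, both relative to vehicle. At constant pHi, a slope near zero means little control, and a slope near one supports export limitation. Model pH separately, starting from the pancreatic approximation J/Jmax = 1/(1 + 10^(2.25 × (7.1 − pHi))) and refitting it by varying medium pH without drug. Do not extrapolate your ranking to total blockade or to growth.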